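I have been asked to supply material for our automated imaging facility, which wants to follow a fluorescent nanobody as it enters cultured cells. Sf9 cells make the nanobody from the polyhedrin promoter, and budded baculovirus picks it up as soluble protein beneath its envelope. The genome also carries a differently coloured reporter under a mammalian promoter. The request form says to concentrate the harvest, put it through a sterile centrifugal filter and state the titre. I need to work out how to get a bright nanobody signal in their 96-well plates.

I must move the filtration ahead of concentration and leave the concentrate unfiltered. Otherwise I could lose much of the nanobody delivery and still hand over a nearly normal titre. The suspected reason, which is unproven, is that the loose envelope shears and spills protein while the genome remains deliverable. I cannot count on a slow spin or a low-binding membrane to prevent that.

So I will clarify at 4,000 × g for 10 minutes, pass the dilute supernatant through 0.45 µm PVDF and work aseptically from there. Even this may cost some cargo, but such stocks deliver well. I will pellet in sterile tubes at 80,000 × g for 90 minutes, then gently resuspend each pellet from about 35 mL in 1 mL of ice-cold sterile PBS, pH 7.4.

Aliquots can spend up to two weeks at 4 °C. Any that I freeze at −80 °C need 5% glycerol and a delivery check after thawing. I will also culture a sample and start again if it is contaminated.

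The facility needs two measurements from me. I will put serial dilutions on HEK293T cells, spin at 600 × g for 30 minutes, and use flow cytometry to read nanobody at 4–8 hours and reporter at 24 hours. Transducing units per mL equal 0.1 times the cell number, divided by the mL of stock giving 10% reporter-positive cells. To confirm packaging, I will check that the nanobody travels with virions on a 20–60% sucrose gradient.

What if they insist on their filter? There is no established loss factor or safe pore size, so I would split a stock, filter half and compare at equal, non-saturating transducing units per cell. Dimmer nanobody with unchanged reporter would mean cargo loss. Reading the tube's fluorescence would be useless, since escaped nanobody still glows.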